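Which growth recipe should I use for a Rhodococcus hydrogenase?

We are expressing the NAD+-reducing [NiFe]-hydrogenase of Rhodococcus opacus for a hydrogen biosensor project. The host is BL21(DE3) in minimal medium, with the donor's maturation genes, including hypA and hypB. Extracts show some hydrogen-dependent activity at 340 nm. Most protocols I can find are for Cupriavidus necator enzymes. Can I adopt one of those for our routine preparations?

Borrow one as a framework, but measure your own nickel optimum, because even the Cupriavidus enzymes disagree. The soluble one in M9 autoinduction is fully supplied at 1 µM without any transporter, and does no better, or worse, at 25–100 µM. The IPTG-induced regulatory one may improve all the way to 100 µM with a transporter present. Nobody has explained this, and findings are mixed between groups, so neither value is safe to assume for Rhodococcus.

Set up three cultures apiece at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Track growth, take a few matched harvests and lyse them identically. Convert slopes to U/mg using (ΔA340/min × assay mL)/(6.22 × path cm × mg protein). Your routine dose is the lowest one that gives full activity.

If activity stays weak, review induction, harvest and lysis, and consider the permease HoxN1. For the Cupriavidus soluble enzyme, piling on nickel partly offsets missing HypA/HypB but cannot stand in for a permease. You would need to test that for yours as well.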